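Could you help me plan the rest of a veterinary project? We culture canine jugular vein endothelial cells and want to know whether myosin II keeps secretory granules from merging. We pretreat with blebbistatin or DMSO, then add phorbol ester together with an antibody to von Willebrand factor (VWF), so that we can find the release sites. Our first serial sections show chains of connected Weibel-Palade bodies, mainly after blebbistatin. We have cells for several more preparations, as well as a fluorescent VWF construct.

Spend those cells first on finding out whether the chains form without antibody. Antibody in the medium traps VWF, and this can matter far more when a drug also slows expulsion. Actin disruption, for example, leaves fused granules open for minutes with no rise in cumulative fusion (fusion into already-fused granules), yet gives a large rise when antibody is present. Normal-looking DMSO cells cannot exclude this.

1. Stimulate four groups: DMSO, blebbistatin, DMSO with antibody, and blebbistatin with antibody.
2. Fix them, leave them unpermeabilised, and mark external VWF with antibody and 10 nm gold.
3. Follow each fused granule through serial sections, and calculate the fraction clearly touching another granule. Call these fractions A, B, C and D, in the order above. Blebbistatin's own effect is B − A, and the interaction is (D − C) − (B − A).
4. Count clathrin-coated buds connected to each fused granule in at least one section, ignoring uncoated tubules. Trapped cargo probably stalls membrane retrieval, so extra buds may reflect slow scission rather than more endocytosis.
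5. Test retrieval with 25 µM Dynasore, added 15 minutes before stimulation, and separately with AP-2 depletion. Confirm that each blocks transferrin uptake. Both should increase cumulative fusion if the model applies. Compare fractions, since AP-2 depletion raises granule number.
6. Film your fluorescent VWF without antibody to check the order of fusion, because contact alone does not prove fusion. Expect a lower estimate, as emptied granules disappear from view.

If only D is high, attribute the chains to obstructed release. If B also exceeds A, the antibody cannot explain that difference, although blebbistatin might itself impair release or retrieval. The evidence for this model comes from one cell type and one stimulus, so let your four groups establish what happens in dog cells.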